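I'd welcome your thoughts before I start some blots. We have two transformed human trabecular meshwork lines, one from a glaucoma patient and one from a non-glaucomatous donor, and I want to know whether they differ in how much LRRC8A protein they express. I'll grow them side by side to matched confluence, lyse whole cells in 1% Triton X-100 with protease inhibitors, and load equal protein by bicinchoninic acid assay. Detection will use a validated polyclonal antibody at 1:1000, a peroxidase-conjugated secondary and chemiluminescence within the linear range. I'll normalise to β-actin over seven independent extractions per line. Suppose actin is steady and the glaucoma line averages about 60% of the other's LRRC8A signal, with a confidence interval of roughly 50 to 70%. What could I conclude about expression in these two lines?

Triton X-100 at 1% solubilises both the plasma membrane and internal membranes, so your blot samples LRRC8A from across the cell. With a validated antibody, equal protein loading and detection in the linear range, band intensity is proportional to its abundance in the extract. Steady actin supports the normalisation, and seven independent extractions capture the variation between preparations.

Does pooling surface and internal protein matter, given that the channel works at the plasma membrane? It would if you were using the blot to infer surface channel numbers or current, because the lines could distribute the protein differently. Your question is how much LRRC8A they express, however, and both pools belong in that total. Moving protein between them would not produce a 40% fall in a lysate containing both, so the whole-cell preparation suits your purpose.

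You could conclude that, under these matched culture conditions, the glaucoma-derived line expresses less LRRC8A protein than the non-glaucomatous line. Your best estimate is about 40% less relative to β-actin, with a confidence interval corresponding to a reduction of roughly 30 to 50%. That interval lies well clear of equal expression. Report it as a reproducible difference in total LRRC8A between these two lines, with the seven extractions per line as your replicates.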